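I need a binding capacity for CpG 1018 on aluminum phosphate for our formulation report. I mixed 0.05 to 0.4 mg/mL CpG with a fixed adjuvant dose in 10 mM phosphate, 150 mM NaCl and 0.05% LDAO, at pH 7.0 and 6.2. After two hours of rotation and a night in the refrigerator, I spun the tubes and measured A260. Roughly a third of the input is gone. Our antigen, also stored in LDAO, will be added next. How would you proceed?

Most people would subtract free CpG from the input and fit a Langmuir curve. Here, that could assign a capacity to material that never bound. LDAO at 0.05% can take CpG out of solution, probably because protonated detergent precipitates it. This can happen at pH 7 in physiological salt while the liquid looks clear. Aluminum phosphate is negative and should bind little, so investigate the detergent first.

Simply omitting aluminum is insufficient, because that control can lose CpG as well. Evidence is sparse and laboratories disagree, so test your system as follows.

1. Add up the final LDAO from every stock, including the planned antigen.
2. At both pH values, make replicate aluminum-free tubes across your CpG range with no LDAO, the carryover level and 0.05%. The detergent-free tubes are the essential reference.
3. Rotate for two hours, refrigerate overnight and centrifuge as before.
4. Read the supernatants against matched blanks, diluting after the spin as needed. CpG in mg/mL equals A260 × dilution factor/(25.6 × path length in cm).
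5. Divide each concentration by its detergent-free reference to get recovery. Where it is low, drop one buffer component at a time to confirm the cause.
6. Choose conditions giving full recovery within replicate error, and repeat with aluminum. Calculate bound fraction as 1 − (supernatant concentration/control concentration), and fit only these data.
7. Measure the adjuvant's zeta potential without CpG. Substantial uptake by a negative surface deserves another look, although some true adsorption is possible.

For the final product, reduce or remove LDAO if the antigen stays soluble. Even 0.001–0.004% may cause losses with antigen present, so retest the complete formulation when fresh and during storage. Alternatively, load 0.3 mg/mL CpG onto 0.75 mg/mL aluminum hydroxide in about 2 mM phosphate before adding antigen. Expect nearly complete binding, which appears to protect the CpG.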